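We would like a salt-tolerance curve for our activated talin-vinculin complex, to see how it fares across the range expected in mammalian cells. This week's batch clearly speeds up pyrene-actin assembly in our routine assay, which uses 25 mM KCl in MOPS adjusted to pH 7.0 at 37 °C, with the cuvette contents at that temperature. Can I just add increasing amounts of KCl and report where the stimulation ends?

Most people would simply titrate KCl into the existing assay, and here that is the right experiment. It misleads when the starting assay is cool and alkaline, because salt can then abolish nucleation that would persist at cellular temperature and pH. Your reactions are already at 37 °C and pH 7.0, and your low-salt result shows that the batch is active. Salt is the remaining variable to change.

Use 25, 50, 75, 100, 125 and 150 mM KCl, keeping protein concentrations and final volumes constant. At every point, include actin alone, since salt also changes spontaneous assembly, and run each protein separately. Divide the maximum slope with the complex by the actin-only slope at the same KCl concentration, then plot that ratio against salt. Finish with another 25 mM reaction to check that the proteins lasted through the session.

Where the ratio approaches one, you can report a real limit to stimulation for these constructs in this buffer. Calling the effect nucleation still takes filament counts, and extending it to cells takes a test with profilin.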